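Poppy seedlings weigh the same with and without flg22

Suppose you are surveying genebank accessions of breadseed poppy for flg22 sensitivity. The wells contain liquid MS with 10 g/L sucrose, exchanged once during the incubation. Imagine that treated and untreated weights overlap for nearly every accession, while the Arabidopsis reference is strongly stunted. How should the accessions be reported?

Most poppies that respond to flg22 show no clear growth inhibition in refreshed 1% sucrose medium, yet reliably end up about 25% lighter than controls in sucrose-free medium left alone. The stunted Arabidopsis vouches for the peptide without showing that the conditions suit poppy.

Repeat the survey with no sugar in the wells and no exchange. Sucrose may mask the response, or exchanging the liquid may weaken it or add noise, so remove both possibilities.

Use seedlings grown for 2–5 days on MS agar with vitamins and 1% sucrose, with 16 hours of light daily at 23–25 °C. Fill 24-well plates with 500 µL per well of sugar-free MS with vitamins, containing water or 5 µM flg22. Incubate for 5–7 days and weigh at least eight seedlings per treatment. Compare within each accession and confirm in an independent run.

For persistent negatives, measure reactive oxygen with Amplex Red on seedling roots. Avoid callose staining, which fails to separate treatments even in responsive poppy. Report the accessions as unresolved until these retests are done.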